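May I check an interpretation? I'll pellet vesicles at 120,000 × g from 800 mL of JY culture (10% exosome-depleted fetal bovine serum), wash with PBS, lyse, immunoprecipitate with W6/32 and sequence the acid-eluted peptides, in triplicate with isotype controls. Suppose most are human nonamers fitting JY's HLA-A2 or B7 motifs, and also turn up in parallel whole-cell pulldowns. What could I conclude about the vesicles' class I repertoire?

My first reading is that the vesicles carry ordinary HLA class I complexes, loaded with much the same peptides as the cells. Nonamers with A2 or B7 anchors are just what JY should present.

What gives me pause is the serum. Depletion never removes every bovine vesicle, you have about 80 mL of serum in that volume, and W6/32 can cross-react with some bovine class I. Could that be your signal? Then I'd expect bovine sequences with cattle class I motifs. Some peptides are identical between the species, but those would hardly make up a majority that also fits JY's alleles and matches its cellular ligands. The isotype controls cover nonspecific sticking, too. So serum can't plausibly explain this pattern.

I think your reading holds. Taking the pellet as the bulk vesicle fraction of cell-cleared medium, its detected repertoire consists mainly of conventional A2 and B7 ligands shared with the cells. That describes overlap in peptide identity across the pelleted vesicles as a whole, and on that you'd have good evidence.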